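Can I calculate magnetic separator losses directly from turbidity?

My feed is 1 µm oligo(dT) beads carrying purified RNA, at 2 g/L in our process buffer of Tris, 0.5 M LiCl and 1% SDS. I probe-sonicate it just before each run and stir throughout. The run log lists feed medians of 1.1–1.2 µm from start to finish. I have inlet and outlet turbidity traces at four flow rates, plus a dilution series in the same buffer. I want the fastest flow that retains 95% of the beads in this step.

Most people would start by converting turbidity to concentration with the dilution series, and that is the right approach here.

It goes wrong when particle size changes during a run. RNA-loaded oligo(dT) beads in deionized water can gather into clusters of roughly 3–6 µm within minutes, even with strong stirring. That lowers turbidity per unit mass and makes capture easier. Your beads are in high-salt buffer with SDS, where they stay dispersed over a run, and your log agrees. You have no clustering to correct for.

Subtract the buffer blank and convert both traces to bead concentration, staying within the calibrated range. At each time point, calculate retention as 1 − C_out/C_in, allowing for the transit time between sensors. Plot this against the cumulative bead mass fed, since losses rise as the separator fills. For overall retention, integrate flow multiplied by outlet concentration, divide by the total mass fed, and subtract from one. Then choose the fastest tested flow that meets 95% at your intended batch load.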